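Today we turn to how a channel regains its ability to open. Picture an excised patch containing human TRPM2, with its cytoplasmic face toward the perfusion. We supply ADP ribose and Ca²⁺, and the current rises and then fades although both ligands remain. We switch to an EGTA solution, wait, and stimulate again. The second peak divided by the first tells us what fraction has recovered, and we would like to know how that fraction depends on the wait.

Make the waiting solution with 10 mM CDTA, a stronger chelator, at pH 7.1, and put neither Mg²⁺ nor ADP ribose in it. Magnesium would occupy the chelator, and ADP ribose would stabilize the Ca²⁺-bound inactivated channel.

Why go so far? A millimolar EGTA solution leaves roughly a nanomolar of free Ca²⁺, which sounds negligible when activation takes micromolar. But if Ca²⁺ drives inactivation, detailed balance says the inactivated state must hold it more tightly. The recovery rate is approximately k₀/(1 + [Ca²⁺]/K), where k₀ is the rate without Ca²⁺ and K is that state's apparent dissociation constant. Whenever Ca²⁺ greatly exceeds K, recovery stalls. Human TRPM2 seems to be in that position at one nanomolar, so it looks permanently inactivated. At the low picomolar levels calculated for CDTA, some current returns.

Keep test pulses to one or two seconds, because recovered channels inactivate again quickly. The human evidence is only qualitative, so compare matched EGTA and CDTA washes on one patch. And remember that living cells never approach such low Ca²⁺.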